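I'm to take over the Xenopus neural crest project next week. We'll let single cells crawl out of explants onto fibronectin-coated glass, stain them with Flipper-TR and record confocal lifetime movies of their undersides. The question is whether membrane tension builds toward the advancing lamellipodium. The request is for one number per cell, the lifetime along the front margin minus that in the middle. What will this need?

That number could be positive without protrusion contributing anything. Cells on glass can read high in their outermost 1–2 µm even while retracting, so I should check these frog cells. I'll plot photon-weighted lifetime against distance inward, separately for advancing and retreating margins. With no narrow rim, I'll keep the edge pixels. If both have one and only the advancing profile keeps falling, I'll first try a slope from 3 to 12 µm, adjusted to my curves. If both keep falling, I'll try actin-arrested cells as my reference. Profiles come first, then.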